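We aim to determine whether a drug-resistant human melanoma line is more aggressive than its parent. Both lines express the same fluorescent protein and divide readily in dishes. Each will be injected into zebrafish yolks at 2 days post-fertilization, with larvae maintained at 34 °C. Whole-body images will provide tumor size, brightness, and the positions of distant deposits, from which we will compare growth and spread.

A quick comparison of final tumor sizes could label a line unaggressive when it merely fares badly in yolk. Burden there can increase, remain level, or decrease, and human melanoma can lose about a third in yolk while doubling in the perivitelline space.

Since laboratories see inconsistent behavior, we will first try both lines at both sites at 34 °C, imaging every 24 hours. The main experiment will use a site that supports parental growth.

We will allow for a peak without requiring one. Mouse B16 melanoma at 31 °C gains roughly 70% over three days in yolk (150% for tumor-repopulating cells), then declines suddenly when larvae are 5 to 6 days old. Dexamethasone prevents that decline, consistent with host immunity, but this pattern may not transfer to our conditions.

Burden will equal area multiplied by mean intensity, added across deposits and validated against known cell doses. Our outcome will be final/initial burden or, if the pilot peaks, peak/initial and final/peak, with that day specified beforehand. Distant foci will be counted separately, because spreading can continue as burden shrinks.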